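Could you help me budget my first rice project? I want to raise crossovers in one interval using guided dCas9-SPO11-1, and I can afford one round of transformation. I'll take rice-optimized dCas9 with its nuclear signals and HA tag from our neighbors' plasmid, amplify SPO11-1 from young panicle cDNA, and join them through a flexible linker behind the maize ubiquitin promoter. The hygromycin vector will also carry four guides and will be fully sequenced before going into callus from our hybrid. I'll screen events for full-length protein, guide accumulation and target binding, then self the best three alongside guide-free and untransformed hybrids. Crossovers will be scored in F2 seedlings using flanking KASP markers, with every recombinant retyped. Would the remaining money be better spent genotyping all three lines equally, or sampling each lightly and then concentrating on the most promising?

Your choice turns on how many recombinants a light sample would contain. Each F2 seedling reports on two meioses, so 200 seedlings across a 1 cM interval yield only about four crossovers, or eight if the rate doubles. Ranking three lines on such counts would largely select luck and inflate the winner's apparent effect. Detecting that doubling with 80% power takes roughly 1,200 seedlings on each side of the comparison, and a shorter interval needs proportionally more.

That is a large bill to stake on one construct, so consider what it leaves out of the natural gene and whether your screens would notice. Using cDNA removes the introns, and a full-length protein sitting on its target could still be useless in meiosis. Dropping introns is usually harmless, so reasoning would not single this out. It has been observed experimentally in rice that the cDNA fusion can fail to complement spo11-1 mutants, although the genomic fusion can do so with the same promoter. Support is limited, the explanation is unknown and other groups have had mixed outcomes, so you need your own check.

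Switch to intron-containing SPO11-1 before transforming. Alongside the hybrid, put it into callus from a spo11-1 heterozygote's seeds, and look for good seed set in homozygous mutants against sterile dCas9-only controls. Release the genotyping money only if that succeeds, sharing half equally among the three lines and giving half to the controls.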